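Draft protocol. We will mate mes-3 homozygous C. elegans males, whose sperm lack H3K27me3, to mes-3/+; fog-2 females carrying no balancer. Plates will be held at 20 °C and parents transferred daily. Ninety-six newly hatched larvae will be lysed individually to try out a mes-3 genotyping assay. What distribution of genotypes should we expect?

Comments. Self-progeny would be the usual worry, but fog-2 females make no sperm.

The cross also uses one convenient background, and defects that need an additional burden can go unseen in such conditions. Indeed, sterility from unmarked sperm is said to require fem-2(ts) together with mes-3/+ in the mother. These offspring might well grow up fertile, which would mislead anyone asking whether the mark matters.

Here, though, the answer is fixed at fertilization and read at hatching. Whether a larva would later have been sterile cannot change which alleles it received. Every father contributes the mutant allele, and each mother contributes it half the time, so proceed as drafted.

1. Cross the fog-2 females at 20 °C.
2. Genotype the larvae alongside the usual known DNA samples.
3. Expect about half homozygous mutants and half heterozygotes, with no homozygous wild types.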